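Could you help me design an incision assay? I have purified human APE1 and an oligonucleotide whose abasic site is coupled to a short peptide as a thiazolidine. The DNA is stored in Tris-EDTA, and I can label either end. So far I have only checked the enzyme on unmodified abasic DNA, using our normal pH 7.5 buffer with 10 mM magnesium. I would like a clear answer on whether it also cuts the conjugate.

Your normal buffer could give a false negative, since even micromolar APE1 hardly touches this kind of adduct there.

1. Run it alongside 30 mM HEPES-NaOH, pH 6.8, with 0.1 mM MgCl2. Give both 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Low magnesium is the decisive change, but account for your stock's EDTA, which could bind all of it.
2. Anneal at 4°C for ten minutes immediately before use, because duplex formation speeds reversion to abasic DNA.
3. Titrate APE1 from 0.1 to 600 nM at 30°C, sampling over 40 minutes. Expect a plateau near 10–20 nM. Past that point, add time.
4. Measure loss of the adduct band on 20% urea-PAGE, since free abasic DNA yields the same 5′-labelled product. Include enzyme-free, EDTA, abasic and undamaged controls.
5. Repeat with a 3′ label, looking for a peptide-bearing fragment that runs behind the abasic product.

That fragment, together with adduct loss above the controls, establishes incision. Conclude resistance only if both buffers fail with excess enzyme and prolonged incubation while the abasic control is cut.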